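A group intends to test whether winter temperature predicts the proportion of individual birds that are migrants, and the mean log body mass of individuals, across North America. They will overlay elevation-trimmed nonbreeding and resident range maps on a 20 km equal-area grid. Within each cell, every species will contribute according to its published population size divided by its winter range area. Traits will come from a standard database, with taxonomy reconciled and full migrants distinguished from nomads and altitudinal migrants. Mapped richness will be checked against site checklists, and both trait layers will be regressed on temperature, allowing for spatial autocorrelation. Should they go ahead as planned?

A migrant sparrow arriving in autumn settles where it can feed and survive the night. A few of its kind remain near the cold edge of the winter range, while far more gather in milder areas, and hard weather may push the stragglers south. The proposed calculation takes those birds and spreads them evenly over the range map. A cell holding a handful receives the same density as one holding many thousands.

Each species consequently carries one weight everywhere it occurs, and the trait layers can change only where a range boundary is crossed. Yet the question concerns individuals, whose proportions can shift enormously with no change in the species list. Two cells might each hold 100 residents, with 10 migrants in the colder and 900 in the warmer. The true migrant share rises from 9% to 90%, while the method gives both the same value. Mean log mass suffers likewise if small birds thin out towards their cold limits.

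This error cannot be expected to average away, because density within ranges is likely to follow temperature, the predictor itself. It could flatten a real relationship or create steps at the boundaries of a few abundant species, so even the direction of bias is uncertain.

The existing safeguards address other problems. Elevation trimming removes unsuitable mountain cells, reconciled taxonomy prevents mismatched traits, and separating nomads clarifies what counts as migration. Allowing for autocorrelation improves the uncertainty estimates but cannot repair the response variable. Checklist richness could agree perfectly with the maps while every abundance weight was wrong, since it tests only presence.

The group should not proceed with uniform weights. They should build both layers from local winter abundance, using effort-standardised counts adjusted for detectability, and restrict the regression to areas those counts support. Published population totals can still set each species' overall size, with the counts distributing its individuals among cells.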